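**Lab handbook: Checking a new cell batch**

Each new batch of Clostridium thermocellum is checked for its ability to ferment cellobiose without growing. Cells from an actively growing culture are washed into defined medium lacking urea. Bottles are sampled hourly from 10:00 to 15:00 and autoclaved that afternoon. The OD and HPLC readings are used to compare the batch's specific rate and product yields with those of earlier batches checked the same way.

Nitrogen omission becomes a problem in runs exceeding about a day, when fermentation stalls and sulfur limitation is the better way to arrest growth. This check ends after five hours, so use the urea-free medium as usual.

1. Wash and resuspend cells anaerobically, because oxygen harms them and leftover nitrogen permits growth.
2. Match the starting density and temperature to earlier checks so that batches are comparable.
3. Include a bottle without cellobiose, since stored glycogen can also yield products.
4. Read the OD at every sampling, and use the period when it is steady to exclude growth.
5. Quantify cellobiose, glucose, acetate, ethanol and lactate. Falling sugar and rising products confirm that the cells stayed active throughout.
6. Count fermented cellobiose as moles used less half the moles of glucose appearing, because that glucose was never fermented.
7. Divide products by this amount for yields. For each hourly rate, divide the amount fermented per liter by biomass concentration and time, and log it as a short-term, nitrogen-free value.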